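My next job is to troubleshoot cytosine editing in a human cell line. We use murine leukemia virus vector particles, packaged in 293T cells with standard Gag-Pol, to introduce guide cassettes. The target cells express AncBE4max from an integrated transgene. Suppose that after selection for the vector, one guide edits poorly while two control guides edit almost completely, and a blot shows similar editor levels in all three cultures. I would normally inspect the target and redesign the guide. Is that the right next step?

Editing depends on how much editor reaches a cell as well as on how good the enzyme is. That matters when the editor travels as a Gag fusion in particles made by human cells, because native Gag coding can limit its supply. In that arrangement I would measure editor per p30 and, if it were low, try recoding the fusion's Gag.

Here the target cells make their own editor. The particles bring only a guide cassette, so Gag's coding sequence has no part in making AncBE4max. Selection ensures that the cells have the vector, the blot confirms expression, and the controls show that the enzyme is active.

That leaves the ordinary questions about this target. I will verify the guide cassette and the genomic sequence, including the PAM. Then I will check whether the cytosine falls at roughly positions 4 to 8 of the protospacer, and whether it follows a G, which this deaminase disfavors.

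I will go ahead with the guide redesign, and choose another editor if no guide gives a suitable window and context.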